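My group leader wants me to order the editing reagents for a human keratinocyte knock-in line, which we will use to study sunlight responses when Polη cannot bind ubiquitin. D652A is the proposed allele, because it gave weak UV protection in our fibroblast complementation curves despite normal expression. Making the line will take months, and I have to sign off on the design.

This allele could model more than lost binding. UBZ point mutants can load poorly onto chromatin and protect much less than nuclear-targeted Polη lacking the domain. Before ordering, I'll test residues 1–511 with an added nuclear signal against D652A and a full-length PIP2 mutant, measuring survival and chromatin association with and without UV. Disabling all PCNA-binding boxes in both lengths will probe redundancy. If D652A is chromatin-depleted and worse than the fragment, I'll reconsider it and gauge binding's role from fragment versus PIP2 mutant, remembering that the fragment loses regulatory sites too.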